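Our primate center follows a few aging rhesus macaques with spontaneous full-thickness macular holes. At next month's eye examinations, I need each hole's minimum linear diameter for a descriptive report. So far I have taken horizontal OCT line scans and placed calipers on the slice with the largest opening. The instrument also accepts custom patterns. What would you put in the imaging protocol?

Specify about 24 radial sections centered on each hole. Select the meridian with the widest opening, then measure its narrowest gap parallel to the pigment epithelium, using a lateral scale appropriate to the macaque eye. An oval hole can point any way, so horizontal slices tend to undersize it, however closely you space them. In people, standard rasters lose a little over a tenth of the diameter, but that amount may not transfer to macaques. Treat your existing values as approximate lower bounds, and capture both patterns next month to estimate your own difference.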